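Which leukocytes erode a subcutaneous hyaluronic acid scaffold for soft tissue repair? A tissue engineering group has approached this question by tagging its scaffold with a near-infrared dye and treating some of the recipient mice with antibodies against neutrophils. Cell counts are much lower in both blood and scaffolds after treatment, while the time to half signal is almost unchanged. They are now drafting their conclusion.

Oxidant supply equals cell number times output per cell. If erosion levels off above a modest supply, even a tenth of the neutrophils could sustain it. Unchanged erosion therefore leaves their role unresolved, and each factor must be driven toward zero. Remove output using gp91phox-deficient mice, compared with matched controls. Remove cells by irradiation, transplant stem cells, and sample scaffolds before and as erosion resumes. Persistence without the oxidative burst, together with erosion upon neutrophil return, supports a key role for functional neutrophils. Neither intervention is specific enough to exclude macrophages.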